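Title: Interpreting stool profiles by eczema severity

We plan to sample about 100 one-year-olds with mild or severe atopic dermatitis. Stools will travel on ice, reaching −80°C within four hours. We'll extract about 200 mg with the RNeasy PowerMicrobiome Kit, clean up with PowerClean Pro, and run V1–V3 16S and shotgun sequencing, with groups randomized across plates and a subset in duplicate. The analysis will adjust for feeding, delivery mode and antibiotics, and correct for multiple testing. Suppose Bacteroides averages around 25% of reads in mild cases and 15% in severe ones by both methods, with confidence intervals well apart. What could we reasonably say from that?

The first question is whether processing could create a ten-point gap. The RNeasy PowerMicrobiome Kit recovers DNA as well as RNA provided its DNase step is omitted, so that omission should be explicit in the protocol. Both sequencing methods share the extract and therefore any lysis bias, and V1–V3 primers can under-represent the bifidobacteria common at this age. However, shotgun agreement argues against a primer artefact, and uniform extraction, randomized plates and a few hours on ice leave little room for a group-specific error this large. These biases affect the exact percentages more than the direction of the difference.

Read fractions are also relative. Bacteroides could fall from 25% to 15% with no change in its own numbers if everything else together increased by roughly 90%. Total bacterial load in stool can vary that much, so a claim about cells per gram would require quantitative PCR, cell counts or a spike-in. The claim about its share of the community is unaffected.

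Finally, the samples are taken after disease has developed. Severe eczema can bring food avoidance and different treatment, which the planned adjustments may capture only partly. Delivery mode, feeding and antibiotics are the most obvious influences on infant Bacteroides, so a gap that survives adjustment for them is informative, although its causal direction remains open.

Provided the difference holds in the adjusted, multiplicity-corrected analysis, the reasonable statement is that one-year-olds with severe atopic dermatitis in this cohort have a lower relative abundance of stool Bacteroides than those with mild disease, by about ten percentage points, or 40% in relative terms, with agreement between two sequencing methods. That is a sound association with severity. It does not show that low Bacteroides worsens eczema, that absolute numbers are lower, or how either group compares with children without eczema.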